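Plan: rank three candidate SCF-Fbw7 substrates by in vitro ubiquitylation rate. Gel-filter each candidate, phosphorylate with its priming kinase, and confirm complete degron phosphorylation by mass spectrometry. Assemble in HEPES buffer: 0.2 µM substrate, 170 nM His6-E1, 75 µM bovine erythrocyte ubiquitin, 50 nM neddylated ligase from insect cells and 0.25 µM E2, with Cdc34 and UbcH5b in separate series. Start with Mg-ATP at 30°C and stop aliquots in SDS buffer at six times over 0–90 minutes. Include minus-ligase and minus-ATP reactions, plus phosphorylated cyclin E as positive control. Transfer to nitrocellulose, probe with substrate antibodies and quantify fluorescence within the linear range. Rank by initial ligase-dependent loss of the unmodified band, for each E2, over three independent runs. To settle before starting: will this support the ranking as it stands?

The first thing to weigh is whether a blot can compare three different proteins fairly. Ubiquitin ladders transfer unevenly, and conjugation can mask epitopes, so quantifying smears with different antibodies would be unreliable. You are instead following each unmodified band against its own starting signal. Antibody affinity and transfer efficiency therefore largely cancel, and chain length does not inflate the score.

Next is whether conditions suited to cyclin E carry over to your candidates. Fbw7 often needs two phosphates in a degron, and a priming kinase alone may supply only one. Your requirement for complete degron phosphorylation by mass spectrometry would catch that before the assay. Gel filtration limits the risk of aggregates masquerading as poor substrates. Residual kinase could shift a band once ATP is added, and contaminating protease could deplete it, but the minus-ligase and minus-ATP reactions should expose those effects.

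The enzymes could also shape the order. Cdc34 extends chains well but attaches the first ubiquitin slowly, whereas UbcH5b initiates more readily. Since band loss reports that first attachment, the two might give different rankings, which your separate series will preserve. Bovine ubiquitin has the same sequence as human, and 75 µM is a 375-fold excess over substrate, so neither its origin nor early depletion is a serious concern. Fbw7 autoubiquitylation may slow the reaction later, but initial rates largely avoid that. A very fast candidate could outrun the first sample, although this would be obvious in the time course, and six points leave room for early sampling.

I would go ahead as planned. I am fairly confident that the design will support a ranking wherever the rates differ by more than the scatter between runs, and I see little risk of a hidden bias reversing it. The result will describe how quickly each phosphorylated candidate receives its first ubiquitin at 0.2 µM with each E2, which is the in vitro comparison you set out to make.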